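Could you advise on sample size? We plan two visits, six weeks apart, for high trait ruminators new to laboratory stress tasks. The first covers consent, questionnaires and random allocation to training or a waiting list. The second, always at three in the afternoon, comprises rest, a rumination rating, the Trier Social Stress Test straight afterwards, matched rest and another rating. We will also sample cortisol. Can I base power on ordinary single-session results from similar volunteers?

The usual concern would be cortisol's daily rhythm, but your fixed appointment time takes care of that.

Two visits might also suggest a response worn down by repetition. When people retake this test after six weeks, reliable rumination increases over an early baseline can all but disappear, so single-session figures would promise too much power.

That loss requires a previous exposure, however. Your first visit is paperwork, and everyone meets the panel for the first time at the second.

Go ahead with the single-session estimates of response and variability. Choose the smallest group difference worth detecting, run the usual two-group power calculation, and allow for dropout over the six weeks.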